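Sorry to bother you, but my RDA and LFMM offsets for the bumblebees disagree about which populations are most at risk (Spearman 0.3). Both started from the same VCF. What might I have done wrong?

You may have done nothing wrong, since the methods can weight climate quite differently, but my best bet is that they ended up using different SNPs or different corrections for structure. With matched inputs, these two linear methods should agree closely.

I'd check these in order:

- LFMM adjusts for latent factors, whereas plain RDA keeps any structure that follows climate. Try partial RDA conditioned on the same factors, and check K against a PCA scree plot.
- Each method may have selected its own candidate loci. Use one SNP set with identical filtering and imputation.
- The predictors may be correlated or scaled differently. Keep pairwise correlations below about 0.7, and scale future climate with the present means and standard deviations.
- The RDA distance may omit axes or weight them equally. Keep all constrained axes and preserve their relative variance.

The quickest test is to run both on all SNPs with the same predictors and latent factors, then restore your original choices one at a time until agreement collapses. If even the matched runs disagree, check sample order and whether LEA's missing value code, 9, was read as a genotype.

Plot the offsets against each other too, because ranks mean little when values are nearly equal. If reasonable settings still disagree, report both and prioritize the populations that rank high in each.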